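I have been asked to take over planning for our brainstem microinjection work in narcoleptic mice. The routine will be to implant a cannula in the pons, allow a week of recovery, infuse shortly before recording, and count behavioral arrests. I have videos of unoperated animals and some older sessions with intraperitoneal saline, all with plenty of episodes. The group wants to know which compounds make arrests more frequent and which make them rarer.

The number I need is the count in an implanted mouse that has just received vehicle, and neither dataset supplies it. Intraperitoneal saline leaves arrests near baseline, whereas the pontine procedure can nearly abolish them. Even halving my baseline could leave me tenfold too high.

I will assume that 5% survive, check the design at 2% and 10%, and expect at least half the vehicle sessions to be empty. That assumption has little evidence behind it, so I will replace it after recording pilot animals before surgery, after recovery without infusion, and after vehicle.

This splits our compound list. Strong enhancers should be visible in a modest randomized crossover against vehicle. Suppressors will have almost nothing to remove: at half an arrest per mouse under vehicle, detecting a halving takes around a hundred animals. Those compounds must wait while I try longer recovery or remote infusion, neither of which is proven.

I will also report preoperative counts, because an increase that stays below them might partly be the drug undoing the procedure's effect.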